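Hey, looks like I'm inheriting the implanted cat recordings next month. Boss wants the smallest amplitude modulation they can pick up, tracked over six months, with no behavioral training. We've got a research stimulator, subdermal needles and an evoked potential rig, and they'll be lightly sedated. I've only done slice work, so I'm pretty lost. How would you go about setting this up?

I'd record two responses to a steady pulse train becoming modulated: the cortical acoustic change complex at the switch, and the envelope following response during modulation. Neither needs training. In human implant users, the change response often vanishes at depths that are still encoded, inflating thresholds. That may not hold in sedated cats, so pilot both before choosing.

- Start each session with impedances and an evoked brainstem threshold, then set the current above threshold but below facial twitching.
- On one electrode, try 500 charge-balanced biphasic pulses per second, with one second steady, one modulated at 40 Hz, and one silent.
- Interleave five or six depths, halving each time, plus an unmodulated control, with 150 to 200 trials each.
- Record vertex against the opposite mastoid, with a neck ground. Sample fast enough that each pulse artifact ends before the next, and interpolate across it. Then filter a copy at about 1 to 30 Hz for the change response.
- Test the following response at 40 Hz. Artifact mimics it, so check that phase across nearby modulation rates implies a neural delay rather than zero.
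- Treat the shallowest depth significantly above noise as an upper bound on encoding threshold. Modulation can also increase loudness, so include a small level step for comparison.

Sedation is your biggest risk, because it alters cortical responses. Agree on one regimen with your vet, monitor temperature and breathing, and repeat the baseline before going monthly. Try to shadow a session before the current person leaves.

If responses prove unstable, use envelope following responses at higher modulation rates, which tolerate sedation better.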